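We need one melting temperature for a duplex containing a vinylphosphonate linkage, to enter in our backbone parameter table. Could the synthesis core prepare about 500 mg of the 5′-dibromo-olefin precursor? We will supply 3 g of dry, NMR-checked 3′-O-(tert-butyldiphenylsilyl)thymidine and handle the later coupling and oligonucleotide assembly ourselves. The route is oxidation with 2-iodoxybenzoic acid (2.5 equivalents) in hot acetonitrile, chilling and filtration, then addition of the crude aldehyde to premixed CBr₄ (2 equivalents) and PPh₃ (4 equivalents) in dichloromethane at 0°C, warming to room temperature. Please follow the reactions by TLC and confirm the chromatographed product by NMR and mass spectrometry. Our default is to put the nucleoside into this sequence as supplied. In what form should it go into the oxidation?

The choice of starting form turns on whether any reagent will attack the unprotected thymine or the silyl ether badly enough to endanger the delivery. Three grams is about 6.2 mmol, corresponding to nearly 4 g of dibromo-olefin, so 500 mg requires only about 13% overall yield.

Hot IBX can overoxidize alcohols and dehydrogenate carbonyl compounds, and its reduction product is mildly acidic. However, acid formation is favoured by water, which the dry substrate limits, and the TBDPS ether tolerates far stronger acid. The thymine imide is a poor target beside a primary alcohol, and TLC allows heating to stop when that alcohol is consumed. Acetonitrile also dissolves little of the iodine-containing material when cold, so filtration should leave little to consume phosphine.

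The aldehyde could hydrate, epimerize at C4′ or eliminate the 3′-silyloxy group. Using it crude avoids exposure to silica, and the olefination begins cold with no added strong base. Protecting the thymine would not address these routes anyway, and NMR should reveal an eliminated product or an epimeric mixture.

The more relevant concern is that CBr₄ and PPh₃ generate dibromotriphenylphosphorane alongside the ylide. This is a brominating and dehydrating agent that could activate a thymine carbonyl or release HBr with moisture. Yet aldehyde olefination is fast at 0°C, whereas conversion of the ring generally needs base or heat, and TBDPS is robust under these conditions. The N3 proton might quench some ylide, but about two equivalents are available. Premixing also consumes most of the free phosphine before the nucleoside arrives.

None of these losses plausibly approaches the 87% that can be spared, and a brominated or desilylated base or sugar would be evident by mass before it could affect the melting temperature. N3 protection would add two steps without a corresponding benefit. The nucleoside should go into the oxidation as supplied.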